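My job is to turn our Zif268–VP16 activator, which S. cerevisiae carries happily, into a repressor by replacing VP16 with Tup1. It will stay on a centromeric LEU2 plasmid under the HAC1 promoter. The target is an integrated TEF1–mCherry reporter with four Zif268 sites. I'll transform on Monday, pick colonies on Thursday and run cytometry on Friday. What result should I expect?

The obvious fear is that shutting off the target will hurt the cells, but they have no need of mCherry.

What gives me pause is that I'm keeping a short recognition sequence while changing what gets delivered to it. Short sequences turn up all over a genome by chance. A cell may put up with extra transcription at those places, whereas losing just one essential transcript could stop it dividing. So tolerance of one cargo tells me little about the next.

Zif268 reads nine bases. For a 12-megabase genome, 2G/4^L gives roughly 90 matches, fewer for a GC-rich site but many more if mismatches are allowed. Tup1 will probably silence genes beside some of them. That explanation is inferred, and the growth evidence is limited, but the practical expectation is clear enough: nothing to pick on Thursday, or even after a week. The modest promoter and low copy number don't prevent it. I would lose the week and might blame my competent cells.

Yeast that tolerate Zif268 in an activator can be crippled by it in a repressor, so I'll build on TetR, whose operator spans 19 bases. The order will be TetR, a linker with an SV40 nuclear localisation signal, then Tup1, still driven by HAC1. I'll put four tet operators in the reporter promoter and use that reporter without repressor as my baseline. With this design I expect colonies in two or three days and around 100-fold repression or better.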